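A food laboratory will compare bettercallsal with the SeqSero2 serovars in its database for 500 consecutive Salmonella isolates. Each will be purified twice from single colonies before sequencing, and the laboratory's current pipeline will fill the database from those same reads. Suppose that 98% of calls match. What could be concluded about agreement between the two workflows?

Mixed cultures can confuse either program, but the double purification makes them unlikely. The comparison also draws on stored results, and these can mislead when they stand in for a run that the investigator never made. Public SeqSero2 calls can depart from local ones in some 5% of genomes, mostly in one direction, making a second tool look worse. Although the reason is unknown, the problem requires an outside run to be substituted for one's own.

There is no outside run here. The database simply holds the laboratory's current output, and no label influences which isolates are included. Running SeqSero2 again would repeat the same work. The laboratory can use the column as it stands and report 98% concordance between its workflows.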